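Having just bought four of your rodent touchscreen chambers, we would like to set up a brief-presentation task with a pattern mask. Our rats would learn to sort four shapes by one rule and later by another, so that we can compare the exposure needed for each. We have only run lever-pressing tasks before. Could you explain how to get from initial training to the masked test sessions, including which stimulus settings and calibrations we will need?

I'd show one central shape, have the rat report it at a left or right response window, and introduce the mask only once brief presentations are reliable. Allow several months, with daily sessions of 60 to 100 trials and rats at 85 to 90% of free-feeding weight. These settings are starting points.

- Spend one to two weeks on habituation, collecting 45 mg pellets, touching the screen and initiating trials. Have a central touch trigger the shape, so the rat is facing it.
- Teach the first rule with unlimited viewing, a 5 s timeout for errors and correction trials, until accuracy reaches 80% on two consecutive days. Use white shapes on black, about 5 cm across and initially matched for lit area.
- Shorten exposure through 2, 1, 0.5 and 0.25 s, stepping back if accuracy falls below 70%.
- Fade in a mask of overlapping shape fragments, covering the target immediately at offset for about 200 ms.
- Test about six interleaved durations, perhaps 33 to 500 ms, collecting at least 100 trials each. Keep a quarter of trials easy, drop correction trials, and fit thresholds with a free lapse rate.
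- Retrain on the second rule and repeat, counterbalancing rule order because the first will interfere. Two shapes will keep their response side and two will swap, so examine them separately.

Before training, check the refresh rate and whether your software can schedule images by frame. At 60 Hz, durations come in 16.7 ms steps. Use a photodiode and oscilloscope in every chamber to measure target duration, mask onset and dropped frames. Match luminance across screens with a photometer, check touch alignment and pellet delivery, and keep each rat in one chamber.

Pilot with about four rats, filming their head position at onset. If brief exposures prove unreliable, fix the target at the shortest duration they manage and vary the mask delay instead.

Also train the pilot rats on shape versus blank, half of each, and compare masked detection across shapes at intermediate durations. If the best-hidden shapes share a side under one rule, choosing it whenever nothing is seen makes that rule look faster. Rats may not exploit this, but I'd adjust each shape's contrast until detection is similar, then keep those settings for both rules.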